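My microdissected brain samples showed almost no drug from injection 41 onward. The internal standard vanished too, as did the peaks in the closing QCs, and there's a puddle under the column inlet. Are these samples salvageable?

Very likely, provided some extract remains. The puddle and the loss of internal standard and QC peaks point to a leak at the column inlet, so the injections never reached the detector. Recap the vials now and keep them cold, within your established stability limits.

The likeliest fault is a loose or slipped fitting, followed by a damaged ferrule, tubing or guard holder. Check the pressure trace around injection 41. A sudden drop suggests a failed connection, so stop the flow and remake it with the tubing fully seated. A climb beforehand suggests a blockage forced it open, so replace the guard or inline filter too.

Confirm that the joint stays dry at working pressure, then inject a standard and a blank before risking samples. If peaks are still missing, check the spray and injector. Once response and retention recover, reinject with calibrators and QCs, starting from the last passing QC before injection 41, since the leak may have begun gradually. Record the original results as invalid because of instrument failure.

Check the remaining volumes first. Low-volume inserts help with small remnants, and modest dilution preserves the drug to internal standard ratio if you have sensitivity to spare. Dried extracts can often be reconstituted, with QCs treated identically. If an extract was entirely injected, you will need adjacent sections.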